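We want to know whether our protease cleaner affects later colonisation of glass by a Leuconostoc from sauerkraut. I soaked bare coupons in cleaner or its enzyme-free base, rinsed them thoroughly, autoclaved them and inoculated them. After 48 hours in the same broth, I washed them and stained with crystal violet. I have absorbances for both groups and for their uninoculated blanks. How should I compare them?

Protease can complicate this stain when it acts on an existing biofilm, where it may loosen attached material and increase dye uptake. Your enzyme was rinsed away and the coupons were autoclaved before any cells arrived, so the biofilm was never digested. Use the ordinary comparison. Subtract each group's blank, divide the cleaner value by the base value for each independent culture, and report the mean ratio with a confidence interval. Read lower staining as less attached biomass and higher staining as more, with the assay's usual precision.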